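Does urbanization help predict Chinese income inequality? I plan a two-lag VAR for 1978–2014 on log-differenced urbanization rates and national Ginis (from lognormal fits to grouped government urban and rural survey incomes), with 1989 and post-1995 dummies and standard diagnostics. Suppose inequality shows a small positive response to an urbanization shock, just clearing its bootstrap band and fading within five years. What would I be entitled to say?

I'll follow the incomes into the final number. Surveys miss some top earners and migrants, grouping discards variation within brackets, and lognormal fitting smooths the tails. Another method would therefore give different Ginis. But log differencing removes a steady proportional error, and the dummies absorb some breaks. To manufacture this response, the remaining errors would have to follow urbanization shocks systematically. I think noise is likelier, although it could move a marginal result back inside its band.

Next, the urban and rural distributions are combined using population shares, so urbanization enters the Gini arithmetically. That could contribute appreciably to a small response, but mainly in the same year, and it is a real compositional part of national inequality. For prediction, I would look at the later years and the joint test on the two urbanization lags.

I'd say you have modest evidence that, in these series over 1978–2014, unexpectedly fast urbanization is followed by slightly faster growth in inequality, fading within five years. It is the growth response that fades, so the Gini level may stay higher. With about 34 usable observations, this supports a tentative predictive association, without establishing causation or out-of-sample forecasting value.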